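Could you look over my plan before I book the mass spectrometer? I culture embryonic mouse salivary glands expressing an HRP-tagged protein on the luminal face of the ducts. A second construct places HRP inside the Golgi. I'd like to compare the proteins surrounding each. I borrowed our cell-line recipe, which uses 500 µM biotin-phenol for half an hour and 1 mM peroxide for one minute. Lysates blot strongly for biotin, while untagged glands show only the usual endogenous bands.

Hold the booking until you have seen where the biotin goes. Your glands are wrapped in basement membrane, and that recipe can label matrix more strongly than the bait's surroundings, even from micrometres away. Your blots would look just as convincing either way.

Start with the luminal construct. Divide glands among 500, 50, 40, 20 and 10 µM substrate, changing nothing else. Stain for the tag and biotin, then draw intensity profiles from the lumen out through the matrix. In each cell, subtract background from the biotin intensities at the bait and at the matrix, and divide the first by the second. You want a high ratio, superimposed peaks and dependable signal. Stopping the reaction at 15 seconds is another way to rein it in.

Give the Golgi construct its own series, extending to 5 µM. Even a few tens of micromolar can put its label mainly on the plasma membrane.

I'm borrowing these numbers from a little imaging in fly tissue, so test them on glands prepared exactly as they will be for the final harvest.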